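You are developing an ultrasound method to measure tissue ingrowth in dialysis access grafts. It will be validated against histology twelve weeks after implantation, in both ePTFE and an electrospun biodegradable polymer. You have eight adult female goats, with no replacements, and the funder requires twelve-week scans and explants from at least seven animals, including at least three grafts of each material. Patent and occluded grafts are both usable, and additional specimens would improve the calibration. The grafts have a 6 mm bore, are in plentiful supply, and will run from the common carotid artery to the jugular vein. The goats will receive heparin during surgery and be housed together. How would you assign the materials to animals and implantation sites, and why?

With eight goats and seven required at twelve weeks, you can afford to lose one animal. Occlusion costs you nothing essential, since a blocked graft still provides a scan and histology. The main threat is therefore anything that kills a goat or forces early euthanasia.

Plentiful grafts make it tempting to put one material on each side of every neck. That would give sixteen specimens and a comparison within each animal. If these were small arterial interposition grafts, I would favour it. But each is a 6 mm connection from artery to vein, with little resistance, and could carry a litre or more per minute in an animal whose resting cardiac output is only several litres.

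A goat can probably compensate for one such shunt. With two, the burden could exceed its reserve, so harm need not rise in simple proportion. Both carotids would also be losing pressure into the veins while both jugulars received arterial inflow. Goats depend heavily on carotid supply to the brain, and you would have removed the untouched side that could compensate. Heart failure, poor cerebral perfusion and head swelling are risks rather than certainties, but all eight animals would share them, and two losses would defeat the study.

The other concerns weigh less. Heparin given only during surgery may allow later thrombosis, which you can tolerate. Shared housing may bring some knocks to the wounds, but should not favour either material. Losing the paired comparison matters little when the main comparison is ultrasound against histology at the same location. Weakening of the degradable wall is more serious, and is another reason not to expose every goat to it.

I would implant one graft per goat, randomly assigning four to ePTFE and four to the polymer, with two left and two right placements for each. Any single loss still leaves seven animals and at least three of each material. Match several marked scan planes to sections along each graft, treating them as clustered observations. I am fairly confident this best protects the required result.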